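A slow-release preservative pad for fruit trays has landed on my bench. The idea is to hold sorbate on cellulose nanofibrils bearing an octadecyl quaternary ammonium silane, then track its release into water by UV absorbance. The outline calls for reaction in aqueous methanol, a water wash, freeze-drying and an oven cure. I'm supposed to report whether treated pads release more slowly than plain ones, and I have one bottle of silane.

Sorbate is an anion, so the design depends on getting positive fibrils. Habit says to acidify to pH 4, and that could waste my bottle. In one sort of nanofibril, and possibly others, essentially no silane remains from a pH 4 reaction when washing precedes curing. Identical release curves would then tell me nothing about the idea. Running the reaction at pH 8 gives that material a positive charge and silane that withstands washing.

I'll start with one gram of cellulose, which means 33 g of 3 wt% suspension in 133 mL methanol. It needs 83 mL of 42 wt% silane in 333 mL water, brought to pH 8 and mixed for 2 h at room temperature. That is a big excess and may be more than necessary, but it works. After stirring everything for 24 h, I'll centrifuge, wash well with water, freeze-dry and cure for 1–3 h at 110–150 °C. Some particles near 10 µm are to be expected.

I'll wash a portion with water and ethanol. When it shows a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹ above those of plain fibrils, I'll make the pads from the pH 8 material.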